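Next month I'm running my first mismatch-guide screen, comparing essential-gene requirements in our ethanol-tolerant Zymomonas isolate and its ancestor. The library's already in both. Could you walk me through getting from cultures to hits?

Grow both libraries side by side for the same number of doublings, sequence the guides before and after induction, and compare each gene's fitness curve across guide strengths. Differences usually show at intermediate knockdown, since strong guides cripple both strains.

First, pilot a non-targeting and an essential-gene guide in each strain to check induction and doubling times. Assuming an IPTG-inducible system, I'd use 1 mM in rich glucose medium, anaerobically at 30 °C. Screen with and without ethanol, at a concentration that slows the ancestor by about 20 to 30%.

Recover the pools without inducer, save starting pellets, and start three or four cultures per strain and condition at an OD600 near 0.01. Keep at least 1,000 cells per guide at every step. After five doublings, collect pellets, dilute into fresh inducing medium, and collect again at ten. Keep vessels closed against evaporation, with pressure relief for CO2, and stay in exponential phase so that their own ethanol stays low.

Amplify guides from a few hundred nanograms of genomic DNA with about 18 to 22 cycles, and aim for 500 reads per guide per sample. Drop guides with fewer than about 50 starting reads, calculate log2 changes relative to the non-targeting median, and divide by population doublings. Check that replicates agree and perfect guides against ribosomal genes deplete.

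Then fit fitness against predicted guide activity for each gene, and score paired guide differences between strains. Very sensitive genes may differ only at their weakest guides, which a whole-curve score dilutes, so also compare fitted fitness at zero activity (or the weakest covered), without forcing it to zero. I'd take hits from either score at 5% FDR across both, requiring several concordant guides and an effect beyond the control scatter. Use the five-doubling samples where guides have bottomed out. If activity predictions look poor, plot each guide in one strain against itself in the other. A shift across nearly all genes suggests unequal knockdown, so look for departures from that trend.

Finally, rebuild ten to twenty hits with two informative guides each and confirm them by growth curves. Check their target sequences in the isolate and their operon neighbours first, because mutations and polarity can both mislead you.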